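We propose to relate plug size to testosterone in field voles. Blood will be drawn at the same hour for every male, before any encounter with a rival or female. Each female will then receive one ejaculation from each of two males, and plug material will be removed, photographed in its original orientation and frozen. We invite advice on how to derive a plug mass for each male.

Review: Many readers will ask whether mating itself alters testosterone, but the early blood sample answers that.

My question is how a jointly formed object can be apportioned between its makers. Visible boundaries are poor guides, since consecutive deposits may knit together and later give way within one of them.

Bank vole plugs can split cleanly into a cervical piece containing both males' protein and a rear piece containing part of the second male's. For field voles this is only a suspicion, but if it holds, your photographs would lead you to underrate second males and overrate what first males left, possibly masking a hormonal relationship.

Don't assume that separate pieces represent separate males. Take plug size from single matings after at least a week's rest, and report suspected mixtures as missing for both partners.

To check origin in your species, feed one male per pair a diet with half its lysine carbon-13 labelled for at least 40 days, and his rival a matched unlabelled diet. Analyse tryptic digests from both halves of every piece by mass spectrometry. For a plug peptide with one lysine, the labelled male's share is H / [r(H + L)], where H and L are heavy and light peak areas and r is his heavy fraction in single matings, about 0.5. Intermediate shares would indicate mixing. Composition can vary along a plug, so leave those individual masses missing even then.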